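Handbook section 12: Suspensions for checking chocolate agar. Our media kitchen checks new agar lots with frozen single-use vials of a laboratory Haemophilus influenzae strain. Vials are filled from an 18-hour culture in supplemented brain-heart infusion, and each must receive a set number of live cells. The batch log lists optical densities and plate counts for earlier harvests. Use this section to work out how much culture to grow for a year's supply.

1. Settle the starting pH before calculating volume. This organism grows well from pH 9.0, and you can expect around four times the live yield of pH 7.5, probably because the base offsets acidic waste. Scaling up from near-neutral batches builds in their losses.
2. Adjust cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with 1 M NaOH, then filter-sterilize. Comparing is necessary because support for 9.0 is limited to one strain background.
3. Add hemin to 10 µg/ml and NAD to 2 µg/ml at the last moment, since alkali degrades NAD. Omit ornithine, which lets some strains raise the pH lethally.
4. Inoculate equally and plate at 18 hours, on three different days. Select the pH by CFU/ml (colonies × dilution factor ÷ ml plated), because optical density includes dead cells.
5. Freeze, thaw and plate a trial vial, as growth pH could affect recovery.
6. Calculate the volume in ml as vials × CFU required per thawed vial ÷ (harvest CFU/ml × fraction surviving freezing), so that the batch allows for freezing losses.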